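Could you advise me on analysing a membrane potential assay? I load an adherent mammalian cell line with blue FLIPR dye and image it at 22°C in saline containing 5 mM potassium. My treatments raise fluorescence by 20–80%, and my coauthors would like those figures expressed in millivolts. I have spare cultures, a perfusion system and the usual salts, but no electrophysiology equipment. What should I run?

Most people would begin by raising potassium and assigning each solution a voltage from the Goldman-Hodgkin-Katz equation, with textbook permeabilities. If those exaggerate sodium and chloride permeability in your line, the calculated voltages lie too close together, and you could report half the true effect. A believable resting potential would offer no protection.

I suggest a Nernst calibration, followed by a test of whether to trust it.

1. Prepare 15, 25, 50 and 120 mM K⁺ salines by exchanging Na⁺ for K⁺. Match dye and quencher throughout.
2. In every preparation, record F0 in your normal saline, then F after roughly 30 seconds in each solution. Remove background from both.
3. Plot ln(F/F0) against ln(K/5), leaving out anything at or below 10 mM. Make sure the points form a line, and fit it without forcing it through zero. The slope estimates |z|, the size of the dye's apparent charge, which should be near −0.7.
4. Let the slope decide what happens next. Around 0.6–0.7, continue. At 1 or higher, suspect a compressed voltage axis and underestimated effects. Well under 0.6, hold off until someone has verified the calibration electrically.
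5. With an acceptable slope, use ΔV = (25.4 mV/|z|) × ln(1 + ΔF/F0). For illustration, a 50% rise with |z| = 0.7 corresponds to about 15 mV.

Step 4 matters most. Agreement with voltage clamp can be within about 10%, but only if potassium governs the potential during the steps. Common lines, HEK and CHO included, sometimes depolarise by half the predicted amount or less. That flattens the slope and makes your treatments look at least twice as effective as they are.

Direct validation of these figures is sparse. If exact millivolts matter, borrow time on a rig and record fluorescence under perforated-patch voltage clamp.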